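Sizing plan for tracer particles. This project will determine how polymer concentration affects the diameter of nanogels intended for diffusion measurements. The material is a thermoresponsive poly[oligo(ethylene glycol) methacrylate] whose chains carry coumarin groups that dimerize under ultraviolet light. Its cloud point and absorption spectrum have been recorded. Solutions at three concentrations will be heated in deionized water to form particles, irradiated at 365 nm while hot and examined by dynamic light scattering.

Diameters measured hot can look alike for nanogels and unlinked aggregates. That matters especially when collapsing chains may exclude a dissolved dithiol and amine, in which case polymer and reagents should be dripped together from tetrahydrofuran into hot water. Here the coumarins are attached to the chains and necessarily enter the particles. We will therefore heat and irradiate in water as planned. After routinely confirming that the particles withstand cooling, which checks the light dose, we will report mean diameter and its variation between batches at each concentration.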